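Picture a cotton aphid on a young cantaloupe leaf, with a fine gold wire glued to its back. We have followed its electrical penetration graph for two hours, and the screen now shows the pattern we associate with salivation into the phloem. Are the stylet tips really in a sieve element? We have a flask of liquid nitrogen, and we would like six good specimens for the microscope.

Where you pour matters most. If you hit the aphid directly, you will tend to flush it away and pull out the very stylets you hoped to find. So we gently turn the leaf and tether beforehand, leaving the animal hanging underneath. With the pattern still running, we pour onto the opposite face and freeze through the protective blade. This preference comes from bench experience rather than a measured advantage, so keep your own tally. Expect stylets to remain only a third to half of the time. For six specimens, plan twelve to eighteen freezes, and more to cover dissection mishaps.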